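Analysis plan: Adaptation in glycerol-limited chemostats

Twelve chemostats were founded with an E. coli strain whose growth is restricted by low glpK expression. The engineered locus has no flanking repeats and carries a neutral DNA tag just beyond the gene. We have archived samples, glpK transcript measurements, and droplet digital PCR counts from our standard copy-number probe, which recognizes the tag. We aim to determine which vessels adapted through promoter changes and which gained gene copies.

We will first add a digital PCR assay inside glpK and use it for every dosage call, including samples with a normal tag count. The tag provides no growth advantage, so a duplication ending between gene and tag is selected yet escapes the existing probe. Greater precision in counting the tag cannot fix this. The absence of repeats removes only the most frequent source of duplications. Others can still outpace rare beneficial substitutions, and each supplies the homology for its own expansion.

Classification will proceed as follows.

1. We will isolate several clones per vessel, retaining high-expressing and founder-like types where both occur. Growth without selection will be brief, because tandem copies are readily lost.
2. We will digest DNA outside the amplicons so that tandem copies enter droplets separately. Copy number will be the concentration of glpK divided by that of a distant single-copy locus, normalized to the founder's ratio. Founder replicates harvested in the same growth state will set the single-copy range.
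3. We will sequence the promoter from the same DNA preparations.
4. We will measure transcripts under matched nonselective conditions and divide the fold increase by copy number. Extra copies with a quotient near one will be scored as amplification alone. A clearly larger quotient will prompt a search for an additional mutation.
5. Single-copy clones with the founder's promoter will remain unassigned pending examination of upstream sequence and trans-acting changes.
6. We will verify promoter mutations by introducing them into the founder, and locate amplification endpoints by junction sequencing.

We will assume no expected split between mechanisms. The evidence on their proportions is narrow, and the outcome depends on the starting promoter and the demand for expression. To aid interpretation, we will measure growth against inducible glpK expression in the selective medium. Early saturation would mean that amplification alone could suffice.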